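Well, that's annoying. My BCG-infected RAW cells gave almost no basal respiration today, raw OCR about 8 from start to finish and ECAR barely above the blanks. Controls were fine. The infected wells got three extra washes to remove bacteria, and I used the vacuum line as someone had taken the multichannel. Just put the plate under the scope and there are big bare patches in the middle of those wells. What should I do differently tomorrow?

Skip the vacuum tomorrow and wash by hand, because those washes almost certainly stripped the cells. Bare patches with both OCR and ECAR near background mean there was little left to measure. Claim the multichannel tonight, or use a single-channel P200.

Use warm medium, keep the tip against the wall, and pipette slowly, leaving about 20 to 30 µL behind in a 96-well plate (50 to 100 µL in a 24-well). Try two washes, counting the change into assay medium as one if you infect on the same day. Give the controls exactly the same washes, so that handling doesn't masquerade as an infection effect.

Look under the scope before washing, after washing and just before loading, ideally trying a few spare wells first. If the layer is intact beforehand but lifts even with gentle handling, coat the next plate with poly-D-lysine (about 50 µg/mL for an hour, then rinse and dry) and let the cells attach overnight. If you're seeding tonight, I'd coat anyway. Aim for 80 to 90% confluence, since overgrown RAW cells come away easily.

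If infected cells are already floating before any washes, the infection is contributing. Break up the BCG clumps and compare MOIs of about 2, 5 and 10. Should losses continue, infect and wash in a dish, then lift the cells and seed equal viable numbers into the assay plate, allowing a few hours to attach.

Exclude today's infected wells, as normalizing won't rescue a signal that close to background. A nuclear count after tomorrow's run will help you tell lower respiration from fewer cells.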